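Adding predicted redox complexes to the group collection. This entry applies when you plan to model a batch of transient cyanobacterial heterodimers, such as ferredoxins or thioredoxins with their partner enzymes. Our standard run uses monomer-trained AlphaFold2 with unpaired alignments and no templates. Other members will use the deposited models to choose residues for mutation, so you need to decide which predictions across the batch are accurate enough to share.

1. Relax every prediction with FastRelax to ease local clashes. Constrain backbone and side chains to their starting coordinates and disable ramping, so that the pose stays put. Turn on input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.

2. Rank by cross-interface binding energy from InterfaceAnalyzer with REF15, most negative first. This is the step that matters most, because across a mixed batch energy tells near-native from incorrect models better than pTM or interface pLDDT, which perform alike.

3. Model 20–30 similar complexes with solved structures and assign CAPRI grades, because energy's advantage varies between labs. Compare ROC AUCs for energy, interface area, interface pLDDT and pTM. Bootstrap by complex, since models of one pair aren't independent.

4. On that reference set, try accepting energies at or below −16 Rosetta units. Adjust the value as needed, because cutoffs may not carry over to our proteins.

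5. Deposit the models that pass the tested energy cutoff. Substitute a simpler score only if step 3 clearly shows it doing as well.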